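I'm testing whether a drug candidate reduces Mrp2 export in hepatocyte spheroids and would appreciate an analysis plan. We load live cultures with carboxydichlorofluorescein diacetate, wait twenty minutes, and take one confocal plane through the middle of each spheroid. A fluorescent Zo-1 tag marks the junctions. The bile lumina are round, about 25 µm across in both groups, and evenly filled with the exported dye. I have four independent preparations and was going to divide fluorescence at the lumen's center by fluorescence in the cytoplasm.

Your ratio suits this experiment. Central measurements are doubtful when someone is locating a membrane transporter in a canaliculus only a micrometer or two wide. The focal plane may then sample microvilli or fluid, and windows on the junctions give a better readout. You are measuring dissolved dye in a broad cavity whose center is far from any microvilli. That region reliably contains the fluid you care about.

Place a region of fixed size in the middle of each lumen, well clear of the wall. Put cytoplasmic regions in the same plane, avoiding nuclei. Subtract background from both, and divide mean luminal intensity by mean cytoplasmic intensity.

Keep loading time, imaging depth and detector settings consistent, and make sure that bright lumina are not saturated. Include vehicle and an established Mrp2 inhibitor, then compare conditions using one average per preparation.

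A reduced ratio indicates less luminal accumulation. Before attributing that to weaker export, confirm that the cells are viable and the lumina remain sealed, because leaky junctions also let dye escape.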